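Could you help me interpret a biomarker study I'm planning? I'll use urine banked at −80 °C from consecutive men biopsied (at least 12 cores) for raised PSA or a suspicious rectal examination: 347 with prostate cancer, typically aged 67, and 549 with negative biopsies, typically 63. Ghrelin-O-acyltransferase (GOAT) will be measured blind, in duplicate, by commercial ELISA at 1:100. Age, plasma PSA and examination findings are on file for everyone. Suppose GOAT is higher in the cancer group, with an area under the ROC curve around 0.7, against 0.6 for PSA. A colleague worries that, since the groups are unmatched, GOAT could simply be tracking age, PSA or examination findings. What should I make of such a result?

The obvious reading is that urinary GOAT distinguishes cancer from a negative biopsy moderately well, and better than PSA does in these men. With 896 participants, each area would have a 95% interval of roughly ±0.04, so a gap of 0.1 is unlikely to be chance. Confirm that with a paired comparison of the curves.

Your colleague's explanation would undo this if those variables separated the groups strongly and GOAT followed them closely. However, a marker that merely echoes PSA should not outperform PSA. Assuming an age spread of about eight years, your four-year gap is half a standard deviation, giving an area of roughly 0.64 for age itself. Even a correlation of 0.3 between GOAT and age would pass on an area of only about 0.54. Examination findings are usually a modest discriminator too. To reach 0.7 on borrowed information, GOAT would have to be an almost perfect proxy for all three combined, which is implausible for a urinary protein.

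Matching is also unnecessary, because consecutive recruitment gives you the population in which the test would be used, and you have all three variables recorded. Compare logistic models containing age, PSA and examination findings with and without GOAT to quantify what it adds.

The straightforward reading holds. GOAT would be a moderately informative marker that outperforms PSA among men already selected for biopsy, and it would merit validation in an independent cohort.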